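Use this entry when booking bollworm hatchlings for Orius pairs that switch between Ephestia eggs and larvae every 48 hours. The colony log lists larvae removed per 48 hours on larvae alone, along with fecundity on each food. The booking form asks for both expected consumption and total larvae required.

1. Compare fecundities. If eggs are far better, expect bugs to wait out much of each larval period, probably on reserves.
2. Multiply logged consumption by 0.3 per larval period, because the log describes underfed animals.
3. Enter overall intake as 0.3 × 0.5 = 15% of exclusive feeding, since both appetite and availability fall.
4. Book a surplus for every dish, because uneaten larvae also need rearing.
5. Check the factor over several cycles against larvae-only pairs, correcting for predator-free losses, because 0.3 is provisional.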